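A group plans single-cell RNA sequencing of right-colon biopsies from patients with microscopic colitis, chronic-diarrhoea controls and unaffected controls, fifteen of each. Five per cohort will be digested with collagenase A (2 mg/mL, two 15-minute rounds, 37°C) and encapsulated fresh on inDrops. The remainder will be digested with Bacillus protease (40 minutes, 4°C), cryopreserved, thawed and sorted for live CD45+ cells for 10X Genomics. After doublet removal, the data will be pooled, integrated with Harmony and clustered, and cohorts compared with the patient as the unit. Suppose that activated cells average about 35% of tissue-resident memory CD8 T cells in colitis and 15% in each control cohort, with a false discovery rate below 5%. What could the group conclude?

The two workflows could give different activation readings. Warm collagenase digestion induces immediate-early genes such as FOS and JUN, while cold protease, freezing and sorting can change which T cells are recovered. Could that produce the difference between 35% and 15%?

To do so, processing would have to differ between cohorts, but each has the same split of five fresh inDrops samples and ten frozen 10X samples. A workflow that raises apparent activation therefore raises it in all three cohorts, adding scatter between patients without creating a 20-point gap. This protection comes from the balanced design and does not depend on Harmony removing every batch effect. CD45 sorting greatly changes the share of T cells among all cells, but the denominator here is tissue-resident memory CD8 T cells, so removing epithelium and stroma does not inflate the measure. Including workflow as a covariate would simply improve precision.

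The group can conclude that microscopic colitis is associated with a roughly 2.3-fold higher proportion of activated cells among tissue-resident memory CD8 T cells in the right colon. Because patients were the unit of analysis, the significance reflects replication across people. The chronic-diarrhoea controls resemble the unaffected controls, so the increase is not a general consequence of diarrhoea. The exact percentages are averages over these two workflows, and the association makes these cells good candidates for a role in the disease without establishing that they cause it.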